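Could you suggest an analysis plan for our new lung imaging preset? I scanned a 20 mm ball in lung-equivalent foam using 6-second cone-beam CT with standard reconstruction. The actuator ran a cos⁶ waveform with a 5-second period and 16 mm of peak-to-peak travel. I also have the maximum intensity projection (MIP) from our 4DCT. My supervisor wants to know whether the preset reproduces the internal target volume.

Start by converting your travel to amplitude, since that decides what to expect. Your 16 mm peak to peak is 8 mm from center. For a ball this size, a fast scan should show the full envelope up to 10 mm amplitude. From about 15 mm amplitude, the briefly visited inhale positions become too faint to outline, and the contour falls abruptly to roughly 1.2 times the ball's volume. Your motion is comfortably in the lower range, so compare directly with the MIP as you normally would.

Next, work out the reference. The ball occupies πd³/6, or 4.2 cc, and its motion adds πd²A/2, or 5.0 cc, with d = 2 cm and A = 0.8 cm. Both images should therefore give around 9 cc.

Segment each at −600 HU and tidy the streaks under the same lung window. Align on the phantom's fixed body, then compare volume and overlap. A Dice coefficient near 0.8 is reasonable. If they agree, report that the preset reproduces the envelope at this motion setting.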